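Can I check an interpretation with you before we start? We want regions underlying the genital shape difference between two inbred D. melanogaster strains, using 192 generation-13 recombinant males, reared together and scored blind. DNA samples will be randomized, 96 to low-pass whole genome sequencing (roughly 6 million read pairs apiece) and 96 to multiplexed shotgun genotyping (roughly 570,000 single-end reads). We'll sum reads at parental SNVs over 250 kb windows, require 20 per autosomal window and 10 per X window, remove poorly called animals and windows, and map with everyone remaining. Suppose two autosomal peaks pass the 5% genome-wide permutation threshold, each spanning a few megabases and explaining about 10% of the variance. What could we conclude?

The first question is whether the shallower method supplies enough reads to survive filtering. Roughly 120 Mb of euchromatin gives about 480 windows, so 570,000 reads provide roughly 1,200 per window. If the strains differ every few hundred bases, perhaps a fifth to a third of 100-base reads will be informative. Even after losing half to mapping and duplication, that leaves roughly 100 to 200 per autosomal window, and half as many on the male X. Coverage would have to fall about fivefold or more to reach the cutoffs. Weak libraries and regions of low parental divergence will drop out, but wholesale loss is unlikely. Because samples are randomized, remaining platform differences should be unrelated to shape and mainly cost power.

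Window size could also blur ancestry. However, with recombination confined to females, 13 generations should leave blocks typically several megabases long. Few 250 kb windows will straddle a breakpoint in any one male, and peaks a few megabases wide are plausible.

Relatedness deserves a check because simple permutation treats the males as exchangeable. A locus explaining 10% in 192 animals corresponds to a LOD of roughly 4.4, probably not far above threshold, so a few large sibships could matter. Males sampled from a large, mixed population should show only modest structure, and nothing described suggests otherwise. A kinship-adjusted scan using the same genotypes would confirm this.

The reasonable conclusion is that two autosomal regions contain variants contributing to the strains' shape variation, with allelic directions showing whether each adds to or opposes the parental difference. Pooling the two genotyping methods does not undermine that. The 10% estimates are probably inflated by selection for significance, each interval may contain hundreds of genes, and further loci, including X-linked ones, could easily have gone undetected.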